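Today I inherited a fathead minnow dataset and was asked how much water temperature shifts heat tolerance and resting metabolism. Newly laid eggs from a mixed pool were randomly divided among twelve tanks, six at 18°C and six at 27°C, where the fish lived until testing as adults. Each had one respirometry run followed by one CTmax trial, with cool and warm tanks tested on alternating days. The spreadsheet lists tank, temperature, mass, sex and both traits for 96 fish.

The natural first move is to compare the two temperature groups, allowing for tank and body size. Is there any reason not to?

I would hesitate if the same animals had been measured at both temperatures. Fish acclimated and heat-tested warm can carry a raised CTmax and a lowered metabolic rate through a month of cold, at least in killifish. Since the reverse does not seem to happen, balancing the order leaves a bias, and I would need order contrasts at each temperature.

These minnows, though, lived at one temperature from the egg and were tested once. The cool group had no warm holding period and no earlier heat trial. There is nothing to carry over and no order to estimate, so the ordinary comparison is right.

1. I'll plot both traits against mass, by tank, and check for entry errors and failed respirometry runs.
2. I'll fit `CTmax ~ temperature + log(mass) + sex + (1 | tank)`. Temperature was applied to tanks, so I have six replicates per treatment. With one row per fish, I need no fish term.
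3. I'll fit the same predictors to the natural log of metabolic rate.
4. I'll inspect the residuals and allow separate variances for the two temperatures if their spreads differ.
5. I'll report warm minus cool CTmax in degrees, with a 95% confidence interval. For metabolism, I'll exponentiate the temperature coefficient and its limits to get a warm-to-cool ratio at a common mass.

In the write-up, I'll describe these as average effects of lifelong rearing temperature, which include any developmental effects. They cannot show which individuals are most flexible, but I wasn't asked that. I can go ahead with all twelve tanks.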